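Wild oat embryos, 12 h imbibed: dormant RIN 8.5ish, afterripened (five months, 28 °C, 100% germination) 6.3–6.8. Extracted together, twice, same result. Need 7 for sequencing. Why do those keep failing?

Probably because of the afterripening itself. Months of warm, dry storage can lower RIN despite full germination, and brief imbibition won't restore it. Your gap repeats while dormant samples extracted alongside stay intact, so another identical extraction is unlikely to help. To check this in wild oat, extract dry embryos from both lots.

- If dry afterripened embryos score low, warm storage probably fragmented the RNA. Plan for that next time, or afterripen more briefly if dormancy still breaks fully.
- If both are intact, suspect RNA turnover as germination starts, and try sampling both at 4 to 6 hours.
- If halving the imbibed tissue per volume of buffer helps, nucleases were acting during lysis.

Your current preps are probably sequenceable. With clear rRNA peaks and DV200 above about 70%, ask the facility to waive the cutoff and use plant rRNA depletion for both groups. Don't adjust for RIN statistically, because it is confounded with treatment.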